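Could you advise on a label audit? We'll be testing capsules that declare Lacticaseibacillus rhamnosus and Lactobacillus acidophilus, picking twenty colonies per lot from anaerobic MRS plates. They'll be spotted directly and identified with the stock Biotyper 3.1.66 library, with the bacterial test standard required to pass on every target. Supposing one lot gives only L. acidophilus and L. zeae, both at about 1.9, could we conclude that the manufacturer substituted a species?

Calibration drift would be most people's first thought at those scores, but a passing standard on each target covers that.

My concern is that the accusation would rest on a marginal match to something very like the declared ingredient. When candidates resemble one another, a best-match search can rank the wrong one first. Uneven sample preparation and strains absent from the references probably contribute, though the cause isn't established.

Your two names deserve different treatment. Weak calls for species such as L. acidophilus are almost always right. L. rhamnosus, however, can come out as L. zeae in something like a quarter of isolates, and since your colonies may all be one strain, their agreement adds little. You could report a correctly labelled lot as both lacking one species and containing another.

On this library, a directly spotted probiotic colony called L. zeae at 1.7–2.0 is most likely L. rhamnosus, even though that species has thirteen entries of its own to match. This is one laboratory's experience, so use it to choose the test and rename nothing yet. Begin with L. rhamnosus primers known to exclude L. zeae and L. casei, running those two and L. paracasei as negative controls beside an L. rhamnosus positive. Confirm positives independently, for instance by 16S sequencing. If the isolates are negative, run the PCR on pooled plate growth and on the capsule powder before you call L. rhamnosus absent.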